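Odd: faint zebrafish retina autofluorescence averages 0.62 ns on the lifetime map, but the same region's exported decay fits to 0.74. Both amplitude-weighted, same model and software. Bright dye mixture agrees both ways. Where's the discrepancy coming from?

My best bet is low-count bias in the pixel fits. The map averages many noisy fits, whereas the exported decay pools the photons before fitting, which may reveal a slow tail that each pixel barely samples. The bright dye has enough photons either way, so 0.74 ns is probably the better estimate. This bias depends on the fitting method and doesn't appear in every setup, so test it in yours.

There are three causes worth separating, in this order:

1. Sparse decays bias the fit, even with reduced χ² near 1. Least squares weighted by observed counts tends to underestimate the tail, and a poorly constrained fast component can pull the amplitude-weighted mean down further. Increase spatial binning until you have several thousand photons per decay, and select Poisson maximum likelihood fitting if available, though changing the estimator alone may not close the gap. If this is the cause, the map should climb towards 0.74.

2. Background or shift is handled differently. An offset estimated from a nearly empty pixel can swallow real tail photons, while background left unmodelled in the pooled decay lengthens its lifetime. Use the same fit window and instrument response, fix the shift, and scale any fixed offset to the number of pixels summed.

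3. The averages weight the tissue differently. A plain map average counts pixels equally, whereas the pooled result weights them by decay amplitude. Retinal layers differ, while a dye solution is uniform, so your control wouldn't reveal this. Apply the identical mask and threshold, then weight each pixel's lifetime by its total unnormalised amplitude. If that closes the gap, both numbers are valid summaries.

Rebinning is the quickest test because it needs no new data. To confirm, record the dye mixture with photon counts and background similar to the retina's. If its map now reads low while its pooled fit holds, the discrepancy comes from fitting rather than tissue structure.

For reporting, I'd use pooled fits for each retinal layer, after checking their residuals. If you need maps, fix the component lifetimes from those fits and let only the amplitudes vary. Use the same method for all experimental groups and compare their photon counts too, since this bias can make a dimmer group appear shorter lived.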